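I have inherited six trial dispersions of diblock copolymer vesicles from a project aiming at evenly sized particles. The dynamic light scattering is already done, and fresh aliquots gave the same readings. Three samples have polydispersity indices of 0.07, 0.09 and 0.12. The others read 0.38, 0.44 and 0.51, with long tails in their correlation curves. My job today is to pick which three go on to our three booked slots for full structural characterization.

My instinct is to send the three lowest, so let me check whether that asks too much of the index.

It lets people down when they treat a value under 0.1 as proof of uniformity, quote its square root as a width, or declare a winner between neighbours such as 0.07 and 0.12. It comes from a small bend in an intensity-weighted decay, and close values can be ordered wrongly. Settling those questions takes electron microscopy and a radius spread fitted to X-ray scattering.

I am making none of those calls. There are three slots, so all three close samples go forward, and their order has no effect on my choice. The only line I am drawing lies between 0.12 and 0.38. Reproducibly high values with slow tails point to broad or aggregated material, and light scattering is good at flagging that. I need no extra measurement to set those aside.

I will submit the 0.07, 0.09 and 0.12 samples, log them as having passed the screen, and file the readings for all six.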